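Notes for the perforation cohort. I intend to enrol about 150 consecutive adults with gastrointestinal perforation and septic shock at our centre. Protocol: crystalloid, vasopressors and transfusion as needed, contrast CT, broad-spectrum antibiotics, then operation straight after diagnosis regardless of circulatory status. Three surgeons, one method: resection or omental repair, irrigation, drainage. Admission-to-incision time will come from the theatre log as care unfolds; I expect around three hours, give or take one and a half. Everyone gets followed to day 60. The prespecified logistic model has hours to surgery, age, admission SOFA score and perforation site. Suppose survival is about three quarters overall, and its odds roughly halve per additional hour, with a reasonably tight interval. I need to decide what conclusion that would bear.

The obvious worry is that patients reaching theatre later were already more likely to die. Your model addresses the main routes through age, SOFA and perforation site, and operating regardless of circulatory status removes the usual practice of holding the sickest back for stabilisation. Some confounding will remain, since frailty or an atypical presentation can slow diagnosis and worsen survival. But your effect amounts to roughly fourfold odds across two hours. To erase it, an unmeasured factor would need to be strongly tied to both timing and death after adjustment. Some inflation is plausible, but a complete explanation is much less so, particularly if the most visibly ill are moved fastest.

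Patients must also survive long enough to have an incision time. With waits of about three hours, preoperative deaths should be few, and their omission would tend to make delay look safer. Report them separately.

You will have about 37 deaths, which is adequate for a small prespecified model, although several site categories could exaggerate the coefficient somewhat. That affects its size more than its direction.

You could conclude that, among adults with perforation and septic shock treated under this protocol, each additional hour from admission to incision was associated with roughly half the odds of 60-day survival, after adjustment for age, severity and site. This supports prompt source control alongside resuscitation and is consistent with delay causing harm. Keep it to the range of times observed, and present it as a single-centre association in odds, without claiming a safe cutoff or an exact causal gain per hour saved.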